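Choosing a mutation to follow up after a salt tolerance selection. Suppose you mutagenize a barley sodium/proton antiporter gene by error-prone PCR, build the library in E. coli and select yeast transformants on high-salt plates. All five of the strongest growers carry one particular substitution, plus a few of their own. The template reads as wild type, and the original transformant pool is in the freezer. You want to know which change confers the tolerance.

**Possible cause.** The common substitution may help, but error-prone libraries can also be dominated by one mutation before any selection. A neutral change in 90% of the pool would reach all five winners about 60% of the time. A wild-type template read does not exclude this.

**Diagnosis.** Plate the frozen pool without added salt and sequence about four randomly chosen colonies.

**If they carry the substitution.** Regard it as probable background. Give priority to the winners' other changes, for example different substitutions that lie close together and have a similar chemical effect.

**If none carries it.** It probably did not dominate the pool, so leave it on your shortlist. You would need more colonies to claim that salt enriched it.

**Resolution.** Make each candidate, including the common one, as a single mutant of the sequence-verified antiporter, and compare it with the parent on salt. Where an unshared change fails alone, try it again in a parent that has the common substitution. Keep the changes that improve on the parent they were built in.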